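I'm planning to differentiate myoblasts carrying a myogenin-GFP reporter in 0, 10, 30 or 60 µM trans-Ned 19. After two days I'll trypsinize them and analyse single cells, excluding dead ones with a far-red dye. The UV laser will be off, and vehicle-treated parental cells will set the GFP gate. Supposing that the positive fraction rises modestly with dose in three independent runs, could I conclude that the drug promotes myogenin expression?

Most people would ask about autofluorescent dead cells, but your viability dye deals with those. I'd look instead at the fact that your blank never receives the treatment. An optical reading includes everything that absorbs or emits at that wavelength, and whatever the blank lacks is booked as target. Microbiologists can miss a near-total lack of dipicolinic acid in mutant spores this way, since other material absorbs at the same wavelength and a buffer blank doesn't contain it.

What your blank lacks is a fluorescent drug. Trans-Ned 19 can contribute GFP-channel signal even with the UV laser off. If it does so in your myoblasts, which needs checking, negative cells will spill across the gate more at each dose, and in all three runs. You could report induction where there is none, so that result would be unresolved.

Treat parental cells with every concentration, and differentiate, harvest and acquire them exactly like the reporter cells. Gate each dose at the 99.5th percentile of its own parental control. As a cross-check, find the fraction, f, of treated parental cells that crosses the vehicle gate. Provided that true positives clear that gate, (observed − f)/(1 − f) should roughly match your new figures. Count only the increase that survives dose-matched gating as evidence of induction.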